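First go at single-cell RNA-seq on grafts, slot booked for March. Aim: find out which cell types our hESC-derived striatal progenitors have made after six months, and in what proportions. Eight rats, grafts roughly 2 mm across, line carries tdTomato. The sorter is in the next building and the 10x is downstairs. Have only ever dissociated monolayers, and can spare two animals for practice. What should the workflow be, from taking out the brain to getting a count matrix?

I'd use nuclei, since mature neurons survive dissociation poorly and would skew your proportions. You can also freeze everything before March.

Perfuse with cold PBS, cut 1 mm slices, dissect the red graft under fluorescence and snap-freeze. Include dim patches and a small margin, since grafted cells can silence tdTomato as they become neurons. On the day, Dounce on ice in lysis buffer containing 0.1% NP-40, filter and remove myelin through iodixanol. Resuspend in PBS with 1% BSA, using 0.2 U/µl RNase inhibitor throughout. Skip sorting, as nuclei lose cytoplasmic tdTomato.

Target 8,000 nuclei per rat in separate lanes, at 30,000 reads each. Run Cell Ranger against a combined human and rat reference, including introns, then remove ambient RNA, rat nuclei and doublets.

Practice extraction on one spare, then pilot the other to check human yield. If rat nuclei dominate, sort on human nuclear antigen.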